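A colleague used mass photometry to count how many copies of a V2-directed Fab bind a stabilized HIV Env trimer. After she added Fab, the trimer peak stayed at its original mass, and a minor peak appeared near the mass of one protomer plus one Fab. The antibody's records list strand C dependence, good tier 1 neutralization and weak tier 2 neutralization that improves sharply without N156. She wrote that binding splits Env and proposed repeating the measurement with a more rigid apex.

Stiffening the antigen is the usual response to an apparently fragile complex, but it fails if closure is what prevents binding. A mass cannot tell whether Fab released a protomer or found one already loose. Env can also become occluded-open, with its protomers rotated outward yet assembled and V1V2 still covering V3. That exposes V2 surfaces otherwise blocked by neighbors. Because the N156 glycan helps hold the apex together, better neutralization without it is the clue to try a looser apex.

The review recommended these steps.

1. Image the existing mixture by negative stain, reconstruct the Fab-protomer particles and align them to closed and occluded-open models. Clashes confined to the closed model support changing the antigen.

2. Introduce N156Q into the soluble trimer, preserving N160 and the stabilization elsewhere. This is the change most likely to yield intact complexes.

3. Test PGT145 binding before purification, since some N156 mutants bind it poorly and yield more non-native particles. Use PGT145 affinity if binding holds, or consider 2G12 if the Env binds that instead. Follow with size exclusion and verify intact trimers by EM before adding Fab.

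4. Start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute an aliquot for mass photometry, looking for about 50 kDa of added mass per Fab. For EM, dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.

5. Compare the map with both models, checking that the protomer reconstruction fits with the same epitope and angle.

6. Run the parent with Fab to test the glycan's role, and image the mutant alone for spontaneous opening. Complexes alone cannot distinguish captured from induced opening.

The supporting evidence is limited to a little low-resolution EM, and strain may contribute. If nothing binds, she should try another Env background and repeat the quality checks.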